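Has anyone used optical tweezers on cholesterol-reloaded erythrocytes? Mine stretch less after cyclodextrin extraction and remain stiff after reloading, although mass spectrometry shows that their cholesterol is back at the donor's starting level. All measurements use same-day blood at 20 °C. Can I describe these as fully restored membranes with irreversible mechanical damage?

Mass spectrometry of an extract discards cholesterol's position. Reloading can restore the total while leaving the rim without its cholesterol-enriched domains, whichever instrument then stretches the cell. Examine live control, extracted and reloaded aliquots confocally with the cholesterol probe mCherry-D4, keeping temperature and spreading equal. Count edge and central domains per face. Say "fully restored" only when content, counts and the proportion at the edge all fall within predefined control variation. Otherwise, stiffness does not establish irreversible damage. The link to mechanics rests on limited filtration evidence, so avoid claiming causation.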